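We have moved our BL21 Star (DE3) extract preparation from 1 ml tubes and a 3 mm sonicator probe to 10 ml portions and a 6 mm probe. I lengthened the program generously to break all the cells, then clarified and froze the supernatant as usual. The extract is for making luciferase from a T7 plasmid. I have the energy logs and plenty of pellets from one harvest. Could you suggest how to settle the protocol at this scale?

Calibrate energy together with run-off, a warm incubation of the clarified extract. BL21 Star does well without run-off after optimal sonication. At about double that energy it loses activity, and run-off helps restore it. Your longer program may have changed which treatment is better.

1. Divide logged joules by suspension volume. The small-probe optimum, about 540 J/ml, is only a starting guess for your setup.
2. Sonicate portions on ice at half, equal to, and double that guess. Add your current dose if it differs.
3. Add DTT to 3 mM and spin at 12,000 × g for 10 minutes at 4°C.
4. Freeze half of each supernatant. Incubate the remainder at 37°C for an hour, spin again, and freeze its supernatant.
5. Measure soluble luciferase from triplicate reactions after 20 hours at 30°C.

At each energy, divide yield with run-off by yield without it. Expect ratios above one where sonication was excessive, although evidence for the size of the benefit is limited. Choose the pairing with the highest absolute yield, probably optimal energy with direct freezing, and confirm it with a fresh culture.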